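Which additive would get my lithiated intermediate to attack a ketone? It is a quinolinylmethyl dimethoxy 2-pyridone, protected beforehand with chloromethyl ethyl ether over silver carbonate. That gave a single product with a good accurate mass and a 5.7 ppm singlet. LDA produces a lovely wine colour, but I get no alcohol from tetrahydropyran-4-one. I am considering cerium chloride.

A single product from silver carbonate suggests N-protection here, because chloromethyl ethers can reverse the familiar oxygen preference. That isomer can give the colour without adding to ketones. Before trying additives, check the protecting group's methylene carbon: about 91 ppm indicates oxygen, while 71–78 ppm indicates nitrogen. If it is nitrogen, protect fresh pyridone in dry DMF with DIPEA (2 equivalents) and your carcinogenic chloromethyl ether (3 equivalents) for 3 hours at room temperature in a hood. The O-ether should predominate, but precedent is slim, so isolate and verify it before lithiating again.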